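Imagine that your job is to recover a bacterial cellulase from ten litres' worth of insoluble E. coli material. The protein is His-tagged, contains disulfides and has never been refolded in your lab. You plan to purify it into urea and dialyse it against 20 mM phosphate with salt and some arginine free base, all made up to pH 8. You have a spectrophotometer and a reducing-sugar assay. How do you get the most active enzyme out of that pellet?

Watch the meter as the arginine dissolves. Phosphate this dilute goes from pH 8 to somewhere around 10–10.5, and most of you would reach for the acid. Yet that alkalinity can be part of what stops a refolding protein from aggregating, so correcting it can throw the protection away. We know this from work with a single chitinase, which means your cellulase needs its own comparison before you commit the pellet.

Begin with the baths, each made of 20 mM potassium phosphate and 50 mM NaCl. Bring one to pH 8.0 and then add arginine to 20 mM. Bring the other to 7.4 and then add it to 50 mM. Use free base, since the hydrochloride won't lift the pH, and note the readings before and after. Now divide them into two sets. One set stays as it is, and the other goes back to pH 8.

Next, take the protein up in 6 M guanidine hydrochloride, reduce it with 10 mM DTT, and purify it into fresh 6 M urea. Draw two aliquots. As a starting route, double each one's volume three times at 0.5 mL/min, stirring on ice, with 20 mM Tris-HCl pH 8 and 0.3 M NaCl carrying 2 M, 1 M and 1 M urea in turn. Add half a volume of first-bath buffer supplemented with 0.2 M arginine, titrated or untitrated to match its set. You want 0.2–0.5 mg/mL protein. Give each aliquot 16 hours in its first cold bath and 6–12 in its second.

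Finally, read turbidity and measure total cellulase activity. Use one assay pH, or you will confuse the enzyme's pH preference with its refolding yield. If both aliquots fail, go more dilute or screen different additives. If the untitrated one yields more activity, scale that up. Otherwise, scale up at pH 8.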